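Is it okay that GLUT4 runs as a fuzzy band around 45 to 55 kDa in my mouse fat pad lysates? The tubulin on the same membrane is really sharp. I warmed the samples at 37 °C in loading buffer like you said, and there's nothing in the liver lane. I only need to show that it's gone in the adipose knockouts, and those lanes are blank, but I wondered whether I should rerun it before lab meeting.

Yes, that's how GLUT4 should look, and there's no need to rerun it. It carries an N-linked glycan that varies in size from molecule to molecule, so it normally runs as a broad band at about 45 to 55 kDa. Tubulin doesn't have that variation, and its sharp band shows that the gel ran well. Keep using 37 °C, since boiling can aggregate GLUT4.

Your controls also make the case. Liver has essentially no GLUT4, and losing the band in the knockouts is the best evidence you could have that the antibody is specific. As long as tubulin is comparable in the control and knockout lanes, the blot shows what you need.

For lab meeting, show the control, knockout and liver lanes together at one exposure, with size markers and tubulin underneath. Crop generously so the whole band is visible, and label it as glycosylated GLUT4 to head off the question.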